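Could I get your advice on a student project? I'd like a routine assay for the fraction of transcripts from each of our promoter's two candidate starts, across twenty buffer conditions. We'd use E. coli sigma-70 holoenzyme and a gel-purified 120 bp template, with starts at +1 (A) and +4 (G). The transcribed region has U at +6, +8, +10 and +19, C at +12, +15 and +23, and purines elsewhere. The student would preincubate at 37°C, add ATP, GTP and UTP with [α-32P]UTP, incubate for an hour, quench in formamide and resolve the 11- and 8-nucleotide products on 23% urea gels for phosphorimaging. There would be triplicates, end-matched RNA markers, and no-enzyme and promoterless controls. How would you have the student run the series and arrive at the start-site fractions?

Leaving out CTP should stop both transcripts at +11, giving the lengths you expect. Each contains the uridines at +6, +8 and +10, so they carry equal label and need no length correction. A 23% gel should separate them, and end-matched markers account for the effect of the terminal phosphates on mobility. But where would a polymerase stop if trace CTP or misincorporation carried it past +12 during that hour? The next C is at +15, so a +4 transcript would end at +14 and be 11 nucleotides long, with the same three uridines. It would be counted as a +1 start.

The smallest check is to replace the labelled UTP with [γ-32P]GTP, which marks only RNA beginning at +4. Skip any phosphatase treatment and run an inactive-enzyme control. A strong 8-mer with no labelled 11-mer means that readthrough is negligible in that buffer. A labelled 11-mer means that the band contains +4 RNA. If neither labels, the test is uninformative.

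Buffer could alter the leak, so have the student run this lane beside the body-labelled reaction in each condition. Call its 11-mer to 8-mer ratio r. With body-labelled signals L for the 11-mer and S for the 8-mer, report the +1 fraction as (L − rS)/(L + S), provided longer products are negligible and the two starts turn over similarly.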